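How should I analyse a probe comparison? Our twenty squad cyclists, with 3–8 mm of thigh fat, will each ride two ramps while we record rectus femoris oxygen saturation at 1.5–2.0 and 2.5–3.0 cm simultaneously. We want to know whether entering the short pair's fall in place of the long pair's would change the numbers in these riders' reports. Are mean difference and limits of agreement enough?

Two readings with a common weakness can agree while both are wrong, which matters whenever agreement is offered as evidence of accuracy. Here, both pairs sample fat, which the slope calculation cannot cancel as it does skin pigment. Both probably understate the muscle's fall, so a match would not show that you were measuring pure muscle.

But you are asking only whether one number can replace the other in these same riders. Any blunting that is equal in both leaves that answer untouched, and any that is unequal appears in the differences you are already calculating.

So yes, go ahead. Decide beforehand what discrepancy you can accept, plot each difference against the mean of the two falls, and calculate limits of agreement allowing for two rides per person.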